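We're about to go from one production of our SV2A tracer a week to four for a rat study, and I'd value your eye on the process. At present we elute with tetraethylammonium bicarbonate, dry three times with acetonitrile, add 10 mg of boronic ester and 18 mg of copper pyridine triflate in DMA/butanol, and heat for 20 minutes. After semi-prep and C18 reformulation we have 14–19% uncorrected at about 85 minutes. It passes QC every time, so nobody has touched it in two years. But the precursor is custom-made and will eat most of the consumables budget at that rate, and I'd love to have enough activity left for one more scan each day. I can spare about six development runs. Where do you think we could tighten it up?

I'd cut the base first, since that often lets you halve the precursor. Also try stirring the copper with the fluoride for 5 minutes at room temperature before adding the ester. This can preserve conversion with less precursor, possibly by forming a copper fluoride complex, but it's a TBAF technique that needs checking with your salt. Carry the best conditions forward through your six runs:

1. Split one fluoride batch to screen 10, 5 and 3 mg of ester at full and half bicarbonate, pre-stirring with your usual 18 mg of copper. Include a matched 3 mg vial without pre-stirring.
2. Try skipping azeotropic drying. Rinse the QMA with dry butanol, blow it dry, back-elute with bicarbonate in 0.4 mL of butanol, and check recovery.
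3. Compare 5, 10 and 20 minutes of heating under air.
4. Confirm with three full productions, including molar activity and residual copper.

Saving 20 minutes gives about 13% more activity, whereas scanning 90 minutes later needs 1.8 times as much for that dose. You may therefore also need more starting fluoride, and watch injected mass in the last rat.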